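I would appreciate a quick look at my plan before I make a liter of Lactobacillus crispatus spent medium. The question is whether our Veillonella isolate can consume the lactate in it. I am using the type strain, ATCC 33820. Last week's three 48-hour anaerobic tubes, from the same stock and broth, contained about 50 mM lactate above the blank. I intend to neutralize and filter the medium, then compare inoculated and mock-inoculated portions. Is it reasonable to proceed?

Lactate accumulates above the blank when cells reduce pyruvate through a working lactate dehydrogenase, so your tubes already show that this stock does the job.

Type strains cause trouble when they have lost the pathway under study. Gardnerella vaginalis ATCC 14018, with its prematurely terminated pyruvate formate-lyase gene, offers formate consumers no detectable formate, although UPII 315-A supplies it. Function in the actual donor therefore comes before type status, and you have demonstrated function. Make the liter with ATCC 33820 and compare lactate and pH between your two sets.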